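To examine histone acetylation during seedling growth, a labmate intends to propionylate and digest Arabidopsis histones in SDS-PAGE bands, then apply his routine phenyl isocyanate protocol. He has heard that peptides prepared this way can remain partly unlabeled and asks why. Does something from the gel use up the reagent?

The routine hour with 1% reagent leaves an appreciable part of such extracts unlabeled, which lowers the measured peaks. The cause is unknown. Gel carryover might consume phenyl isocyanate, but pH, reagent quality or peptide load could also be responsible. Raising concentration and time together does improve labeling, though that neither identifies the cause nor guarantees completion. He should work in the hood and treat 10 µl of buffered peptides with 3 µl of freshly made 5% reagent in acetonitrile for 90 minutes at 37 °C.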